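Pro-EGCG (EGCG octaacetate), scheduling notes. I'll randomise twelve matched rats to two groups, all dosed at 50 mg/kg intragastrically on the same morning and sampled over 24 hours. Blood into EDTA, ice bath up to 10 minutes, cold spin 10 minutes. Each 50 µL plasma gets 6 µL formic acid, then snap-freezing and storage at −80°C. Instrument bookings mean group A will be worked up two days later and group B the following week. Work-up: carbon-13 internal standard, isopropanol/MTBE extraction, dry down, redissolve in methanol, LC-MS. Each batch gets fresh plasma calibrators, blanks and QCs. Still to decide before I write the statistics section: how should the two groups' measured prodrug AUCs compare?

The groups receive the same dose on the same morning, so any systematic difference would have to come from storage time or analytical batch. Storage deserves a thought because the prodrug carries eight hydrolysable acetate esters, rat plasma is rich in esterases, and an internal standard added at work-up cannot correct for earlier losses.

The vulnerable period is the time before acidification, up to about 20 minutes in the cold. EDTA does not inhibit carboxylesterases, so some prodrug may be lost then, but both groups share that step. Afterwards, the samples contain roughly 10% formic acid, enough to suppress esterase activity, and at −80°C chemical hydrolysis is extremely slow. For group B to read appreciably lower, degradation would have to continue at a substantial rate in acidified, deeply frozen plasma over roughly one extra week. That is implausible, and each sample is thawed only once.

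Fresh plasma calibrators and the carbon-13 standard account for changes in recovery and instrument response between batches, while the QCs will show whether each run performed acceptably. Any remaining batch difference should be small beside the usual variation in oral absorption between rats.

The bookings can stand. I expect the two groups to have the same measured prodrug AUC, apart from ordinary animal and assay scatter, with no meaningful reduction in group B.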